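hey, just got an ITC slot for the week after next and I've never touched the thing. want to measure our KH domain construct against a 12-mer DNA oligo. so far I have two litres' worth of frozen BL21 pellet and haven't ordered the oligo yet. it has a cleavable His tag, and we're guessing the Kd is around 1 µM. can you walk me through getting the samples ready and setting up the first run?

Order the oligo today and purify the protein this week, leaving time for a second prep. Get at least 200 nmol, HPLC purified and single stranded for a KH domain. Two litres will probably supply the few milligrams of protein you need.

- Purify on nickel with a 1 M NaCl wash, cleave overnight, pass back over nickel and finish with gel filtration. An A260/A280 near 0.6 shows that bacterial nucleic acid is gone. If it stays above about 0.7, try anion exchange, since leftover RNA can mask DNA binding.
- Dialyse both partners in the same beaker of 20 mM phosphate pH 7, 100 mM NaCl, using 1 kDa tubing for the oligo. Save the buffer for dilutions, since mismatches produce large heats. If you need reductant, use 0.5 mM fresh TCEP.
- Measure concentrations by absorbance afterwards and spin both samples. For a 200 µl cell, bring 350 µl of 20 µM protein and 80 µl of 200 µM DNA per run. A VP-ITC needs roughly six times those volumes.
- At 25 °C, inject 0.4 µl (discard this point), then 18 injections of 2 µl, spaced 150 seconds apart, stirring at 750 rpm.
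- Run DNA into buffer as your blank and fit a one-site model.

If heats are tiny, try 15 °C, and if the curve never saturates, triple both concentrations. Bring enough for four runs, and ask the manager to demonstrate bubble-free loading.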